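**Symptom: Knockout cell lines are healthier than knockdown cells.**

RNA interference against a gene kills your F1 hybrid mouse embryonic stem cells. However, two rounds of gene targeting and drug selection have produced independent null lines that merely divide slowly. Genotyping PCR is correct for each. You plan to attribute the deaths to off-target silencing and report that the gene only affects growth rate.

**Explanation:** Off-target silencing is possible, but every null might instead survive through chromosome-scale loss of heterozygosity, which could itself slow division. Matching lines and correct PCR bands cannot distinguish these explanations.

**Remedy:** Before making either claim, genome-sequence the nulls, their immediate parent and similarly targeted controls. Chart alternate reads divided by total reads across all parental heterozygous sites. Long shifts from one half to zero or one reveal the loss, and their absence from controls suggests selection. If every null is affected, report the growth phenotype as confounded and the parent's need for the gene as unresolved.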